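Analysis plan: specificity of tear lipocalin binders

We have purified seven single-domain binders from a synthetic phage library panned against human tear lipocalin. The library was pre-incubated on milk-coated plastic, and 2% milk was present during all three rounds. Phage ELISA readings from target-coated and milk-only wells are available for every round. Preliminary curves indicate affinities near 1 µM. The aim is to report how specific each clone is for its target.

Clones panned in milk can still bind milk proteins, even after depletion. Milk contains β-lactoglobulin, which shares tear lipocalin's fold despite low sequence identity, so unrelated controls alone could overstate specificity. How often such clones survive is unknown, and we will check each directly.

1. We will list milk proteins, identify any further structural relatives, and review each round for high milk-only background.
2. Purified β-lactoglobulin will be the priority control. Binding to it and to the target will be titrated in twofold steps from about 0.08 to 10 µM, extending downward if saturated.
3. Serum albumin and an unrelated charge-matched protein will be tested at the top concentration. The parent scaffold will be run against everything.
4. We will report Kd(β-lactoglobulin)/Kd(tear lipocalin) using the same orientation and model, with any Kd above 10 µM marked approximate.

A ratio near one will mean no discrimination. Homologue binding with the other controls negative will suggest a shared epitope, whereas binding to unrelated proteins will suggest stickiness. Inadequate selectivity will prompt a new blocker, counter-selection with β-lactoglobulin and remeasurement.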